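Dear student,

A stock kept for one purpose has other properties too, and we tend to book them to our own experiment.

Fly geneticists meet this when an inbred parental line hatches poorly. If it is their only control, a mutation that really harms embryos looks innocent, because both lines lose similar numbers of eggs for different reasons.

Biochemists meet it when a protein from E. coli already carries phosphate, probably attached by bacterial enzymes. Antibodies cannot tell old phosphate from new, so a real increase can disappear into the background. In each case the supposed blank is doing something.

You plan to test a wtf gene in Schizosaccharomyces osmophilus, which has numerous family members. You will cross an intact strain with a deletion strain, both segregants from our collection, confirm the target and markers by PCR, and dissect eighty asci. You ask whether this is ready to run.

Not quite, because your checks cover only the loci you chose, leaving the rest to act as a blank. Your parents correspond to the fly line, and any resident antidote to the old phosphate. It would rescue spores that should die, and you might dismiss a working driver.

Biochemists can measure their baseline directly, but an antidote shows nothing without its poison, so begin with DNA. In S. pombe, even closely related stocks can differ because gene conversion has turned a paralog into a suppressor. Whether yours do is unknown. Sequence the closest paralogs in both strains you will mate, starting with antidote-only genes, and align them with the driver. Should one carry a copied stretch, remove it from both parents and run both versions of the cross. Transmission should rise if it was suppressing.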